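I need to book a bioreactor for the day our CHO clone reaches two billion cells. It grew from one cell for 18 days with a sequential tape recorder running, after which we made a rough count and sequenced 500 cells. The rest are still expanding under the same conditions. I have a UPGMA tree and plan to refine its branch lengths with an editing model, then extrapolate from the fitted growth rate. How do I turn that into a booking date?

Your branching order comes from UPGMA and would stay frozen during dating. That can more than double inferred growth, probably because misplaced cells force early divisions, so you could book far too soon.

Infer topology and times together in SciPhy, with the origin at 18 days. Failing that, multiply order-aware UPGMA branches by 18/root height and fit a birth-death-sampling model. Estimate the sampling fraction, since fixing it can also bias net growth, r. Evidence here is limited, so check exp(18r) against your count N. If they agree and growth stays exponential, book ln(2 billion/N)/r days after the count.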